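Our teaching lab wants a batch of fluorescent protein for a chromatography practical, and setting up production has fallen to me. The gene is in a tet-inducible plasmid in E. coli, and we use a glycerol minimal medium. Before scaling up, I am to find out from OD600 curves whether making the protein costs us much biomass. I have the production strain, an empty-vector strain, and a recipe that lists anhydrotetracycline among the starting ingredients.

I will hold that ingredient back. Given at inoculation, it can hinder empty-vector cells while sparing plasmid-free ones, so both strains might struggle and obscure the protein's cost.

Instead, I will halve three cultures of each strain at OD600 0.5, adding 0.2 µg/mL inducer or solvent. The cost is the extra doublings the producer loses on induction, counting doublings as log2(final OD / induction OD) over a preset interval. This timing is unproven in our medium, so the empty-vector halves must track each other before I trust it.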